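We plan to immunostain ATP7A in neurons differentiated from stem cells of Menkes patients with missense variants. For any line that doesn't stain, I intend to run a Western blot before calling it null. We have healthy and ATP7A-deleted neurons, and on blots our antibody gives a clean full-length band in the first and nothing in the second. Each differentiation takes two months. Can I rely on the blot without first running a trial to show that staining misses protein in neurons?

Yes. The blot measures extracted protein whatever the stain does, and your two controls already show that it detects ATP7A specifically in this material. Blank staining with a normal band is known from patient fibroblasts and is not established for neurons, but your planned blots will themselves reveal whether any of your lines behave that way.

Set aside a pellet from each differentiation when you fix the coverslips. Run every unstained line with healthy and deleted neurons of the same age on one membrane, using equal protein and a loading control. Include lines with normal mRNA amounts, because a missense change can disrupt splicing and leave no detectable protein without reducing total transcript.

Where the band is weak or absent, quantify the mRNA and sequence RT-PCR products covering the mutated exon, with healthy neurons for comparison. Where it is normal, you have excluded the loss that the images alone would have suggested, and you should record "protein present, location unresolved".

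Go ahead with the patient lines, and grow enough of each for both coverslips and lysate.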